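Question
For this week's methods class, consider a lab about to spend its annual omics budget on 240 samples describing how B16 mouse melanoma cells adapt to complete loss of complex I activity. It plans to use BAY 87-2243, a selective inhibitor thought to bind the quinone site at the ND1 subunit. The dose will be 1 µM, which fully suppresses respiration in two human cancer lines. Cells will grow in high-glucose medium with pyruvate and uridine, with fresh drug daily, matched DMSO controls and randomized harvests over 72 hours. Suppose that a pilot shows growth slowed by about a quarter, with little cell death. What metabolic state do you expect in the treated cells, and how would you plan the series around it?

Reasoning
The only measurement in B16 cells is a growth reduction of about a quarter. For that to represent adaptation to complete complex I loss, the drug must reach the mitochondria, bind the mouse enzyme and stop essentially all its turnover, while the medium supports continued division.

Drug decay is an unlikely weak point given daily replacement, and matched controls with randomized harvests cover solvent and batch effects. Nor does mild slowing show that the drug failed. Glucose supplies ATP, pyruvate regenerates NAD+ and supports aspartate synthesis, and uridine covers pyrimidine needs. However, that same support means that full and partial inhibition could give very similar growth. The pilot cannot distinguish them.

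Completeness therefore rests entirely on two human lines. ND1 is mitochondrially encoded and differs between humans and mice, and a few substitutions around a binding pocket can alter a selective inhibitor's potency or maximal effect. This does not establish that the mouse enzyme is resistant, and 1 µM may leave ample margin, since the compound is generally known to act at nanomolar levels in human cells. Still, incomplete inhibition is a real risk that nothing stated excludes. Even modest residual flux could sustain oxidative TCA cycling and change the adaptation being described.

A shift toward glycolysis, with greater lactate output, is likely in either case. The full picture of depressed aspartate, reductive glutamine use and dependence on added pyruvate can be expected with confidence only once the block is shown to be complete. Until then, the cells should be treated as possibly still respiring through complex I.

The series should wait for one oxygen consumption experiment in B16 cells in the intended medium. It should titrate the drug through 1 µM, then add saturating rotenone followed by antimycin A, both acutely and at 72 hours just before drug renewal would be due. If rotenone removes no further respiration at 1 µM, the 240 samples can proceed as designed. If it does, the series should use a dose or inhibitor that reaches the rotenone floor in that same test.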